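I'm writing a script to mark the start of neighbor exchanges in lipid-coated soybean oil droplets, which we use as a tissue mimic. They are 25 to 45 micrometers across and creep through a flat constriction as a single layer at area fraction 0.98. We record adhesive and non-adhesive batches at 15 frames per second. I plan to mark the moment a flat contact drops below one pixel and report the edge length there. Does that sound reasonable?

Your movies sample each contact every 67 milliseconds, and its shrinkage can have two stages. It first shortens gradually with the flow, then collapses quickly enough to disappear between frames. The last image can therefore show a flat stretch about as long as the water junction at its end is wide. Your one-pixel rule would catch the end of that collapse and underestimate the starting length.

Have the script save flat length, junction width and junction center separation over many events. Mark the change from gradual to rapid shortening, searching first around one junction width. That size is a rough guide from one emulsion system, so confirm it with a faster camera setting and a different flow rate.

Measure the area fraction φ at the droplet equators in each movie before comparing batches. Leftover flat length does not demonstrate adhesion, since non-adhesive droplets can show it too.

Stay with imaging at your packing. The provisional simulation cutoff, ℓ = 4.4√((1−φ)/ρ) for ρ droplets per area, gives ℓ√ρ ≈ 0.6, twice what polydisperse vertex models handle reliably.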